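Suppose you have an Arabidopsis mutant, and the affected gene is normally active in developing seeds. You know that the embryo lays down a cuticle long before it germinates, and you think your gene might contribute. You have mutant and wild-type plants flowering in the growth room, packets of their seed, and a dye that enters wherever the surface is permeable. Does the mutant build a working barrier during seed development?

Most people would stain dark-grown seedlings. But leaky seedlings can come from embryos that were sealed perfectly well, so you must dissect out the embryos and test them. Choose ones that fill the seed and have not dried, matching stages across genotypes. Timing is crucial: the cuticle looks continuous at heart stage, yet only starts keeping dye out around mid torpedo. Give intact embryos one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. Blue mutant embryos beside largely unstained wild type are your evidence.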